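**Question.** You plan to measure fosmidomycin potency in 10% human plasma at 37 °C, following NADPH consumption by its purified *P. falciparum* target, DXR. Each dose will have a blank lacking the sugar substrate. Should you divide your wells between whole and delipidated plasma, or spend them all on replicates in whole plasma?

**Model answer.** Plasma might consume some NADPH itself, but the blanks correct for that.

Inhibiting one route can seem ineffective when another maintains the measured outcome. This happens in living parasites, which salvage plasma lipid, probably geranylgeraniol, when their isoprenoid synthesis is blocked. Delipidation lowers their IC50 about threefold, although neither it nor lipid-rich albumin medium abolishes salvage.

Such protection requires salvage enzymes and a readout, such as growth, that both routes support. This assay follows one purified enzyme's own reaction, and prenols offer no way around it.

Choose the replicates in whole plasma. Run twofold dilutions reaching both plateaus, subtract the blanks, normalise initial rates to drug-free wells, and report the fitted value as the enzyme's IC50 in 10% plasma.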